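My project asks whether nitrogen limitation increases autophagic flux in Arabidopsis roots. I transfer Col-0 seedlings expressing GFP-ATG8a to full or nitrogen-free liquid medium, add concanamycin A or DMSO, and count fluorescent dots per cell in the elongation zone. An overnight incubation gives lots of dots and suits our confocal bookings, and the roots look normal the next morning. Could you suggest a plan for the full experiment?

The customary choice is an incubation that fills healthy wild-type roots with dots, but neither abundance nor health proves that those dots came from autophagy. Concanamycin also disrupts membrane trafficking, and the reporter can label aggregates or other compartments. Let a plant that lacks autophagy determine how long you can treat.

1. Cross the same reporter into a Col-0 atg5 or atg7 null. A leaky allele would invalidate this test.
2. Give both genotypes drug or DMSO in both media. Sample from about an hour through to overnight, since timings from other organisms may not transfer. Aim for roughly 200 cells per group and time, spread over several roots and three independent experiments. Check viability, especially in starved mutants.
3. Verify loss of vacuolar acidity in parallel roots with a pH-sensitive probe.
4. Work out Δ, the mean dots per cell with drug minus the mean with DMSO, for every genotype, medium and time. The mutant may have dots without treatment, so only its change counts.
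5. Find the earliest time with impaired acidification and a reproducibly positive wild-type Δ. This is your minimum. Then find where mutant Δ begins to depart from zero. This is your maximum, unless crowding or damage comes first, and it holds even if the vacuole is only partly inhibited and wild-type counts are still climbing.
6. Select one intermediate time for both media. Test that exact time, and require the confidence interval for mutant Δ to exclude anything large enough to change your answer about nitrogen. Keep the overnight treatment only if it qualifies. If no time does, change the dose or inhibitor.

Express relative flux as log2(drug mean/DMSO mean) for each experiment, accompanied by Δ and both means. Cross-check with a protease inhibitor such as E-64d, calibrated separately in both genotypes. Bear in mind that the mutant cannot reveal whether a drug stimulates true autophagy.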